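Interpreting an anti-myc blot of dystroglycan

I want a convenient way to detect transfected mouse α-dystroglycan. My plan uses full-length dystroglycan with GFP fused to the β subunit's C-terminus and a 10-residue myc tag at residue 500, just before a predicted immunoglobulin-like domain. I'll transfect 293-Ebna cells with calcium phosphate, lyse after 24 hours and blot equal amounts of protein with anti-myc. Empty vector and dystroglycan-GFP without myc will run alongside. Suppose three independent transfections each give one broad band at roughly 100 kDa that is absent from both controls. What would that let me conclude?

Your tag lies after the mucin-like region and before the α/β cleavage site near residue 653, so it should stay with α-dystroglycan, even after furin removes the N-terminal domain. Absence of the band from both controls ties it to the tagged product.

The main question is whether the insertion disturbs folding enough to prevent cleavage, leaving you looking at precursor. The sizes argue against that. Full-length dystroglycan plus GFP would be roughly 125 kDa before glycosylation. An uncleaved form lacking the N-terminal domain would have a core near 90 kDa, but having reached furin it should also carry mucin glycans and run well above 100 kDa. Substantial cleavage failure should therefore give you a higher band, which you don't see. An anti-GFP blot showing β-dystroglycan-GFP at roughly 70 kDa, at similar levels with and without myc, would confirm processing and check for reduced expression.

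You might also wonder about the band being smaller than the roughly 156 kDa muscle form. Much of α-dystroglycan's apparent mass is carbohydrate, which varies with cell type, so a broad 100 kDa band is reasonable for protein overexpressed in 293 cells and needn't imply degradation.

You could conclude that the construct is reproducibly expressed and that myc at residue 500 gives you a convenient blot readout of transfected α-dystroglycan, with a size and breadth consistent with the cleaved, heterogeneously glycosylated subunit. Surface delivery and laminin binding would need their own assays.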